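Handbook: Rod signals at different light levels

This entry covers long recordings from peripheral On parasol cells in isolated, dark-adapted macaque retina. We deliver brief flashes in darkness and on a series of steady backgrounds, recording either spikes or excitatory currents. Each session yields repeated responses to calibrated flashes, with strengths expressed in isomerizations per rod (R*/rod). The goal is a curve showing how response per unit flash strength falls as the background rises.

1. Confirm sensitivity while fully dark adapted. Expect about 4–5 spikes to 0.001–0.002 R*/rod.
2. **Finish all dark measurements before showing any background.** Use several flash strengths, because a circuit nonlinearity suppresses weak responses in darkness. Light exposure appears to weaken this suppression, even with negligible bleaching. Backgrounds shown to earlier cells count, so prefer fresh tissue.
3. Immediately measure gain near 0.05 R*/rod/s. Weak responses scale linearly there, making it a useful reference.
4. **Return to this reference after each test background to track drift.** Returning to darkness can inflate gain, hiding rundown or making a stable cell look unstable. Keep reference flashes fixed for comparability, and scale test flashes to give similar, unsaturated responses. Use 10 ms flashes once per second.
5. Calculate gain by subtracting each trial's preflash baseline and dividing by flash strength. Judge settling by gain, which takes seconds on dim backgrounds, since maintained firing can keep changing beyond 200 seconds. After bright backgrounds, wait for reference gain to plateau.
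6. Compare reference blocks against their trial-to-trial uncertainty. Exclude stretches with persistent shifts, which would distort the curve.
7. Report gain relative to the reference. If also normalizing to darkness, use only the initial measurement and state its flash strength, since later dark blocks can lower every normalized value. Expect values slightly above one near 0.01 R*/rod/s, where suppression is relieved.
8. Fit G = Gmax/(1 + I/I0), where I is the background and I0 halves gain. Leave Gmax free, because dark gain lies below the peak. Expect I0 of roughly 0.08 R*/rod/s.

The evidence is limited, and the reference level is a working choice. The history effect's size and recovery time are poorly known, so do not assume a few dark minutes reset it. In other preparations, verify that your reference is linear and repeatable, and test whether exposure changes dark responses.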